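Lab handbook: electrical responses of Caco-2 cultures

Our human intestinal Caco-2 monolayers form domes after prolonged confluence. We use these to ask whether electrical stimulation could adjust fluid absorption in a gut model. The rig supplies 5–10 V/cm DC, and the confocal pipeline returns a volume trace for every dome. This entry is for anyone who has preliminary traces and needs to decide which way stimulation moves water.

Stop the sheet from migrating before interpreting a trace. In kidney cultures, field-driven migration can turn dome inflation into deflation, probably through rim failure. This is not established for Caco-2, so verify each stage.

1. **Find the stalling dose on flat monolayers.** Titrate the PI3K inhibitor LY294002 at your working field until velocity along it is near zero. Kidney cells stall around 25 µM and reverse around 50 µM, but ours may differ. Do not substitute blebbistatin, because wall relaxation changes inflation.

2. **Hold that dose steady.** Peel away silicone stencils, which can soak up drug. Preincubate for one hour and match the concentration in the perfusate.

3. **Run field and sham, each with and without drug.** This separates the drug's own effects from stimulation. Start at 7.5 V/cm, allowing one hour before, four during and three after exposure.

4. **Image beyond the dome.** Take 1 µm slices at intervals of ten minutes or less, since you need neighboring cell motion as well as volume. Divide volumes by baseline so different sizes are comparable.

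5. **Accept only domes in stationary regions.** This step matters most, because dosing does not guarantee an even stall. Fix a speed threshold from sham movies with volumes hidden, and use it throughout. List moving domes separately, as pooling them can flip the answer however many you measure.

6. **Compare accepted domes with drug-treated shams.** Inward transport is the working expectation, whichever surface lines the lumen. Plot volume change against local speed to see whether shrinking turns to swelling as movement ceases.

7. **Challenge the interpretation.** Reduced swelling with ouabain or a CFTR inhibitor supports ion-driven filling. Exclude leaks and residual motion before calling shrinkage outward transport.

8. **Report direction only.** LY294002 may affect transport, so the slope need not reflect the untreated rate.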